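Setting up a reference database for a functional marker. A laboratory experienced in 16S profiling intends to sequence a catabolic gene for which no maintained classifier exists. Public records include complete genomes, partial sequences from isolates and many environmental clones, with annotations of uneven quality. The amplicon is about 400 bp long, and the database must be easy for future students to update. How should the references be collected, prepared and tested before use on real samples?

Build a small, trusted core of full-length sequences, then add partial and environmental records by placing them on its tree. Start with biochemically characterized enzymes, align them with MAFFT, and use HMMER to search GTDB or RefSeq proteins. Confirm candidates by phylogeny, catalytic residues and gene neighborhood, since annotations often confuse paralogs. Keep those paralogs as labeled decoys.

Take names from one taxonomy release. Isolate fragments can contribute names if they span the amplicon, but environmental clones should carry only clade labels, with missing ranks padded. If the gene tree conflicts with organismal taxonomy, prefix every rank with that gene copy's clade (CladeX_Bacteria;CladeX_Phylum;...). Otherwise, classifier votes can scatter among unrelated taxa, leaving reads named only as Bacteria. Screen for frameshifts, internal stops and chimeras, and retain both nucleotide and protein versions. Extract the amplicon by alignment position, because primer matching loses records lacking the primer sites. Collapse identical sequences, giving conflicts their lowest common ancestor.

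For classification, use EPA-ng with gappa when samples are likely to contain novel lineages. The familiar QIIME 2 naive Bayes classifier is simpler when reference coverage is good. Test on trimmed sequences, holding out whole species and genera in turn, and report only ranks with acceptable error, say below 5%. If you added prefixes, test with and without them to see whether they help. Confirm that decoys are rejected, then sequence a mock community and a few real samples to reveal primer bias and gaps.

Keep the build script, accession list, exclusions with reasons and test set in Git, with software versions pinned. Students can then rebuild annually, rerun the tests and archive each release.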